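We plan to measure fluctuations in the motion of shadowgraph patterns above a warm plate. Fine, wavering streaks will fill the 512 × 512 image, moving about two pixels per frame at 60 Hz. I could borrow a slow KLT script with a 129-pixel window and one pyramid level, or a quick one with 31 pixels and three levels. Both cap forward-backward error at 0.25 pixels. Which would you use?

People usually fear that one level will miss fast motion, but two pixels per frame should be within its reach. I would pay more attention to the lack of anything solid or unique to follow. When features resemble each other and keep being reshaped, a tracker can stray a long way in one step. On water ripples this probably happens because small patches are ambiguous and coarse levels expose them to remote matches.

Your streaks could be just as confusable, although that needs checking. If so, the quick script would overstate the fluctuations, and the convection would seem more erratic than it is.

Start with the 129 × 129, single-level script, which weighs many streaks together and searches nearby, at the cost of finer motion. Also lift its cap to about 8 pixels, since 0.25 can cost most trajectories on water and may do so here. On a brief recording, try widths of 31, 65 and 129, examining overlaid tracks, solitary spikes and survival. Switch to a quicker, narrower window only if its tracks stray no more often.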